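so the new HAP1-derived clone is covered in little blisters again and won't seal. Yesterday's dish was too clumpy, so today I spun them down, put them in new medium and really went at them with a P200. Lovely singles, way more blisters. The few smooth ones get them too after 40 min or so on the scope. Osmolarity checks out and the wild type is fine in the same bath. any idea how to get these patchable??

Those sound like blebs, and today's prep probably provoked them twice, with fresh medium and hard P200 pipetting. BeHAPe, a related knockout line, blebs with both, though its parent doesn't. I'd switch to conditioned medium and let a fine mesh make the singles. Expect partial relief, and check that it works for your clone.

For the next dish:

- Leave a confluent flask unfed for a week, filter the medium at 0.22 µm and keep it at 4°C. Younger spent medium may do meanwhile.
- The day before recording, rinse a subconfluent culture with calcium- and magnesium-free PBS, and give Versene or Accutase 5 to 10 minutes.
- Wash and resuspend in conditioned medium, spinning at about 150 g for three minutes.
- Pass straight through 10 µm nylon mesh, then pipette as little as possible. The pores are about one cell wide, whereas a 40 µm strainer lets clusters through.
- Plate sparsely in conditioned medium across several plastic dishes (pilot poly-lysine coverslips first). Leave them 12 to 16 hours without feeding.
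- Change dishes within 30 minutes, perfuse gently, and keep illumination low. Time in bath is the likeliest cause of your late blisters.

The quickest way to sort it out is to split one gentle prep four ways: conditioned medium, fresh medium, fresh medium plus the ROCK inhibitor Y-27632, and conditioned medium with your P200 treatment. Score blisters at 15 and 60 minutes. Also leave a dish in bath in the dark for 40 minutes, and if that stays smooth, blame the lamp or chamber conditions.

Watch a few blisters closely, too. Ones that grow and retract within minutes are contractile, so if they persist, try 10 µM Y-27632 from 30 minutes before lifting through to sealing. Check on wild type that it doesn't alter your current. Ones that only enlarge suggest injury or swelling, so skip those cells and try adding 20 to 30 mM sucrose to the bath.

If it still won't seal, try a sister clone, which also helps tell you whether the edit or an off-target mutation is responsible.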